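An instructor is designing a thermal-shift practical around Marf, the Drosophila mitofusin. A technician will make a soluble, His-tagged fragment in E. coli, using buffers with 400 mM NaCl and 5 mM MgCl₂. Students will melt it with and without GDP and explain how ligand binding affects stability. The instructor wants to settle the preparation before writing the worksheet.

What could undermine the no-GDP control? It could already contain nucleotide. Truncated human MFN2 prepared this way emerges loaded and mostly dimeric.

Will Marf do likewise? It may or may not, given that truncated human MFN1 needs no special handling. Denature some Marf and measure released GDP and GTP against HPLC standards.

What should the technician then do? Keep the preparation if it is empty. Otherwise, try lysis and Ni-NTA in 1 M NaCl and overnight dialysis in 800 mM NaCl, withholding magnesium until gel filtration. Retest, and give the class a batch that proves empty.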